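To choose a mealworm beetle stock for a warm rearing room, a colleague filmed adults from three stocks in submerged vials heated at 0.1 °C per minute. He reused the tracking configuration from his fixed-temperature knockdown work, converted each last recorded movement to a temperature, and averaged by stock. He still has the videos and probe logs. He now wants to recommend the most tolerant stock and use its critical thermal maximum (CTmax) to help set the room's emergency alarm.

The alarm should wait, because these CTmax values are more likely too high than too low. This holds even if his configuration scores static knockdown far too early. A threshold hides faint twitches, but a long run in warming water may produce bubbles, moving debris or flicker that exceed it. Just one detection after coma shifts the endpoint. Temperature error equals ramp rate times timing error, so twenty minutes would add 2 °C.

He should proceed as follows, giving priority to steps 1 and 4.

1. Measure noise for this species on this ramp. Film dead beetles or empty vials from start to finish, see whether the signal grows with temperature, and take its maximum per bin as the threshold.
2. Use bins of about 15 seconds for both blanks and live beetles. Sum activity within each, subtract the threshold, replace negatives with zero, and find the last positive bin.
3. Plot activity against probe temperature. It should peak and then collapse. Review the footage for endpoints well past the collapse, and check whether tight clusters mark a shared artifact or the end of recording.
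4. Score some beetles from every stock manually. Calculate automated minus manual values, then test for a method effect and a method-by-stock interaction. A common offset affects the alarm, while an interaction could also change the choice of stock.
5. Record the last crossing of the vial's midline, with observer and software both following the body centre. Report how many beetles never cross.
6. Compare total distance moved, which may separate stocks that last movement does not.

The ranking may well survive, but the alarm needs a validated absolute temperature and should sit well below it. He should not subtract a guessed correction. The upward bias rests on limited evidence, its cause is inferred, and it may not occur with better filtering or dry arenas.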